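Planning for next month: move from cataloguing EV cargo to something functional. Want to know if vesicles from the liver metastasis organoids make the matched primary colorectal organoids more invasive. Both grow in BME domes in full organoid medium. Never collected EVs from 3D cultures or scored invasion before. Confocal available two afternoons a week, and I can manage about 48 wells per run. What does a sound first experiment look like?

I'd treat primary organoids from one matched pair with metastasis EVs and score invasion in collagen I, since colorectal organoids often barely invade in BME. Spend the first fortnight checking EV yield and finding a positive control. Fibroblast conditioned medium or HGF at about 50 ng/mL are reasonable candidates.

Yield will probably limit you, so expand donors now, aiming for 20 to 40 mL of medium per line from six-well plates of domes. Collect every 48 hours, leaving the domes intact. Clear at 300 g and 2,000 g, concentrate on a 100 kDa filter, run size exclusion, and check particle counts and your usual markers. Process medium from cell-free domes identically, because BME and supplements contribute both particles and growth factors. If yield is poor, try suspension culture in 2 to 5% BME.

Use six conditions with six wells each: buffer, the cell-free blank, metastasis EVs at 10⁹ and 10¹⁰ particles per mL, primary EVs at the higher dose, and the positive control. Pretreat small fragments in suspension for 24 hours, since gels restrict EV access. Wash off the BME cold, then embed 30 to 50 per well in neutralised collagen at 2 mg/mL in a 96-well imaging plate. Lay a thin gel underneath first, because organoids touching the bottom spread and look invasive. Redose at 48 hours. Test omitting A83-01 and SB202190 in the pilot, if you use them, as they could mask a response.

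Rich medium and the recipients' own EVs may also hide an effect. Keep your remaining 12 wells in the exosome inhibitor GW4869 from pretreatment onwards, half with the blank and half with high-dose metastasis EVs, matching DMSO across the plate. This asks whether added EVs restore invasion when the recipients' supply is reduced. It may not work in organoids, so pilot 10 to 20 µM and skip these wells if no non-toxic dose lowers EV release.

Take brightfield images daily, fix at 72 to 96 hours, and stain with phalloidin and DAPI so plates can wait for your confocal slot. Score blind for the percentage of organoids with protruding strands or escaping cells, and record size to separate invasion from growth.

Do three runs with independent EV preparations, treating each run as one replicate. Metastasis EVs consistently beating both the blank and primary EVs would justify moving to more patient pairs. If they only work under GW4869, test primary EVs there too before calling the effect specific to the metastasis.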